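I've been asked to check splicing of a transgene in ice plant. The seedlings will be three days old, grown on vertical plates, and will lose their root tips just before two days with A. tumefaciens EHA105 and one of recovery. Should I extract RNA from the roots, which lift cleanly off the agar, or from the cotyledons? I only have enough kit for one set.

Seedling age would be the obvious worry, since week-old plants respond poorly, but three days is comfortably young. What I haven't justified is my urge to sample next to the cut. Knowing where a procedure is applied doesn't tell me where its product turns up, since the tissue best able to respond may lie elsewhere.

That may be what happens in these seedlings, though the explanation is untested. The pattern itself is that cutting the root raises the transformation rate, while EHA105 gives GUS staining mostly in cotyledons and none in roots. Root cDNA could leave me with no band, no splicing answer and no kit.

So I'll take cotyledons. I'll keep the wounding step, then remove the cotyledons after recovery, without any hypocotyl, and blot and freeze them straight away. A few whole seedlings given intron-GUS alongside should confirm the organ. If my reference transcript amplifies and the transgene doesn't, I'll look at those stained seedlings before doubting the construct.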